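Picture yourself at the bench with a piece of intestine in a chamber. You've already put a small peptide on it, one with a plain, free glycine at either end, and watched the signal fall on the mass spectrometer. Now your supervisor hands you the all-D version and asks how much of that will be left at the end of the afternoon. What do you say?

Well, what is D-glycine? There's no such thing. Those ends can still be clipped, whatever their neighbors are, so don't promise that most will survive. Take the old half-life, double it, and halve your dose for each of those intervals that passes. An hour becomes two, and four hours leaves you a quarter. Look for clipping at either end or both, because another fragment may take the lead. Now, the data here are slim, and labs don't all agree, so run a quick time course before trusting that number.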